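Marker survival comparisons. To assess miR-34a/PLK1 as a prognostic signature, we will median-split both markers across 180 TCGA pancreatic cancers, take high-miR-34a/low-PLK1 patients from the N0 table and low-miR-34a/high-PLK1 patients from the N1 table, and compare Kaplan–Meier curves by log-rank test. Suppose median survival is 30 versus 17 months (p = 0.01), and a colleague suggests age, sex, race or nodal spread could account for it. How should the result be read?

The step to examine is the dullest one, pulling patients from the tables. Besides selecting marker profiles, it makes every high-miR-34a/low-PLK1 patient node-negative and every low-miR-34a/high-PLK1 patient node-positive. Your marker labels are therefore also staging labels. Nodal spread is a strong prognostic factor in pancreatic cancer, and 30 versus 17 months implies a hazard ratio of roughly 1.8, which it could plausibly produce alone.

Age, sex and race might also differ, but nothing in the selection forces them to, and their usually modest effects would need extreme imbalances to explain 13 months.

Your colleague is right about nodal spread. The result shows that N0 patients with one profile outlived N1 patients with the other, and it neither establishes nor excludes a prognostic signature. Adjustment cannot rescue these two groups, because profile and nodal status coincide completely. Go back to all 180 patients, assign profiles regardless of nodal status, and compare them within N0 and within N1, using a stratified log-rank test or a Cox model including nodal status, age, sex and race. Expect the gap to shrink, possibly to nothing.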